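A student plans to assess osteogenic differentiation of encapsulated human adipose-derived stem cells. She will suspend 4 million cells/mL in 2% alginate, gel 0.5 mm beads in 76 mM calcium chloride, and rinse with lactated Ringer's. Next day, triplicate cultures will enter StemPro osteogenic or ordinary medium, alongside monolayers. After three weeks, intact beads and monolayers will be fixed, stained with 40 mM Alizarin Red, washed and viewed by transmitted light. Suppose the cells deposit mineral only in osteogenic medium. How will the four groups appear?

I'll imagine she ends up with the wrong answer about the beads, even though her monolayers stain perfectly, red with induction and pale without. Those controls show that the medium and dye work, but they contain no alginate, so they can't tell me what the dye does to the scaffold.

Alizarin Red binds calcium whether or not a cell deposited it, and these beads are held together by calcium. A 2% gel contains roughly 100 mM sugar residues, so I'd estimate tens of millimolar bound calcium after gelling. With 40 mM dye, that is ample to form a dense red complex throughout a bead, and she is looking through half a millimetre of it.

Could the calcium be gone by then? Some will exchange out over three weeks, but lactated Ringer's contains calcium, and ordinary culture medium supplies roughly 1 to 2 mM. If the beads are still intact, substantial cross-linking calcium remains. Washing removes free dye but won't reliably clear the precipitated complex. I therefore think heavy background is the likely outcome. Her ordinary-medium beads would reveal it, although she could mistake it for spontaneous differentiation caused by encapsulation.

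I expect the osteogenic monolayer to show red deposits and the ordinary monolayer to stay essentially unstained. Both bead groups should be deep red, possibly nearly opaque, and hard to tell apart, even though only one contains cell-made mineral. Any extra darkness in the induced beads would be unreliable evidence.

I'd have her add cell-free beads in both media and assess mineral through its phosphate, using von Kossa on sections or a phosphate assay on well-washed beads. The cell-free beads would also reveal spontaneous calcium phosphate precipitation in osteogenic medium. Alkaline phosphatase activity or osteogenic transcripts in cells released with citrate would independently support differentiation.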